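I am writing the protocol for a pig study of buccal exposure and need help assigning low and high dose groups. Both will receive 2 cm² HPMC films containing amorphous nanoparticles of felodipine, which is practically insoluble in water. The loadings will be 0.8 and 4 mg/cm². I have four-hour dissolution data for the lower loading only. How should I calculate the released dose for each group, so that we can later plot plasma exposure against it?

The usual calculation multiplies each film's content by the fraction released at low loading, but that fraction may not carry over. HPMC films with amorphous nanoparticles of a poorly soluble drug can release less mass at higher loading. This occurs with curcumin–chitosan particles and is a risk for felodipine. Your high group could really be your low group, so even assuming equal release is unsafe.

Before dosing animals, test both strengths side by side. Calculate each released dose as measured mg/cm² × 2 cm², report the percentage too, and label it an in vitro value.

If the stronger film collapses, rerun both under verified sink conditions and assay the filtered medium, unfiltered medium and extracted spent film. Recovery of release, or missing drug found as suspended solids, means the assay needs fixing. If the drug stays in the film, try hydroxypropyl starch first. It rescues the curcumin particles, but would need testing with yours.

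Keep HPMC if it performs adequately, and fix the groups only once measured release separates them in the intended order.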